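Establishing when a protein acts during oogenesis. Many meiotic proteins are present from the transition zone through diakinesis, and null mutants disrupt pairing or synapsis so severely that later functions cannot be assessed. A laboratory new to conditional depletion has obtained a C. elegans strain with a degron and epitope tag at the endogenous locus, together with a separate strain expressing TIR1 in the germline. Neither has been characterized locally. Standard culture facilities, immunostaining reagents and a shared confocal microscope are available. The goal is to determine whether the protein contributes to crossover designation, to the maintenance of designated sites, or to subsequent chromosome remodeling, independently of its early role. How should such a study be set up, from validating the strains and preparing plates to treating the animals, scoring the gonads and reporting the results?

Cross the strains, then deplete briefly so that scored nuclei completed synapsis before treatment.

- Confirm normal localization, viability, male frequency and six bivalents without auxin.
- Add 1 mM indole-3-acetic acid from 400 mM ethanol stock to cooled NGM. Store plates cold and dark.
- Treat young adults alongside ethanol and auxin-treated TIR1-only controls, checking depletion by immunostaining at 1, 2 and 4 hours.
- Fix at 6, 12 and 24 hours. Nuclei slow as they advance, so infer starting positions using roughly 0.8 rows hourly in mid-pachytene and 0.6 in late pachytene at 20°C. Rates may vary, so ideally check by photoconverting Dendra2::H2B.
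- Loss of existing COSA-1 foci indicates failed maintenance, whereas absence only in newly arriving nuclei suggests failed designation.
- Score synapsis, COSA-1, SYP-1/LAB-1 partitioning and DAPI bodies blind. Abnormal partitioning despite six foci suggests a remodeling role.

Report dose, timing, assumed rates, depletion efficiency and per-gonad results from three replicates.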